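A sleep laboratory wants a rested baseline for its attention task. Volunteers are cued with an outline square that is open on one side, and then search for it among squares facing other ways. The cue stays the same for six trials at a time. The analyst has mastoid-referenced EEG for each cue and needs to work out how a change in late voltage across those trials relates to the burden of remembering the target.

Scalp voltages add, so approximate the 475–700 ms mean as V = P − N, where P is the size of the late positive component (LPC) and N that of any overlapping negativity. Across repetitions, ΔV = ΔP − ΔN.

Object photographs can contribute a frontocentral negative slow wave that shrinks, making ΔV positive and mimicking growing effort.

These cues are simple outlines, so that contribution drops out, leaving ΔV ≈ ΔP. Score the LPC conventionally: average centroparietal voltage over the window and subtract the first presentation from the mean of later ones. A negative difference suggests a lighter burden.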